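Identical treatment favours whichever candidate it happens to suit. Programs that assemble RNA sequencing reads into transcripts illustrate this. Lightly trimmed reads serve Trinity well, but SOAPdenovo-Trans recovers far fewer genes from them, probably because leftover errors disturb it more. Stricter trimming rescues much of its apparent weakness.

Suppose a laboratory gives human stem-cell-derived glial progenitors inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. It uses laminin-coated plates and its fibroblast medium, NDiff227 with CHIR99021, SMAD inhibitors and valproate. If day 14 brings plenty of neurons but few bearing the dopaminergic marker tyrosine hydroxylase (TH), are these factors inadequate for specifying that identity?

The verdict would rest on a setting shared with a different cell, and a poor fit there can pass for inability. The glia stand where the fussier program stood, and the medium where trimming did. This recipe suppresses their TH yield without clearly reducing total neurons, so adequate factors would take the blame.

The laboratory should keep its factors and continuous doxycycline, and switch on day 3 to B27/Neurobasal with growth factors, leaving out CHIR99021, SMAD inhibitors and valproate. On limited evidence, TH efficiency rises about twelvefold. Fibroblasts need a separate recipe, because they prefer an N2 base and gain from CHIR99021. Each medium should be judged by TH counts as well as total neurons.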